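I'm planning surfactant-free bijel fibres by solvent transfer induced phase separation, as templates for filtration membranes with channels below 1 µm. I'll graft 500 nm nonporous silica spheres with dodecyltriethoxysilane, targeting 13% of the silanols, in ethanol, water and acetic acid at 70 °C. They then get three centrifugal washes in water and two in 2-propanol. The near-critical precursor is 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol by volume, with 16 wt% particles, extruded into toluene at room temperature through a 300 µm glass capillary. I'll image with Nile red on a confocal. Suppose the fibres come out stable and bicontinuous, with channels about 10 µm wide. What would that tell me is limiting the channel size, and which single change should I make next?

Stable, bicontinuous fibres would suggest that we have spinodal separation and particles wetting well enough to jam. The question is whether they jam late because too few reach the interface, or because even all of them can't cover more area.

We could lose particles in the washes, clump them in water, or leave them in one liquid phase or the toluene bath. So let's work out the best case. Assuming densities of 2 g/mL for silica and 1 g/mL for the liquid, 16 wt% is about 9% by volume. At roughly 90% coverage, the interface they can hold per unit volume is 1.5 times the volume fraction divided by 0.9 times the diameter, or about 0.3 per µm. Channel width is roughly two divided by that, giving 7 µm.

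That is close to 10 µm given the crude geometry, so we don't need major losses or poor grafting to explain the result. Better attachment would gain us little. Faster solvent removal through a narrower capillary might make finer domains initially, but they would coarsen until the particles jammed. Nor is the confocal misleading us at this scale. More loading can't close the gap either, since we would need over 60% solids by volume, and a channel below 1 µm would still be only two particles wide.

The limit is therefore very probably the area that 500 nm spheres can cover, and our single change should be to use roughly 20 nm silica at the same loading. Proportional scaling predicts about 0.4 µm, although that figure is less certain than the diagnosis. We should scale the silane to the 25-fold larger surface area to keep the 13% target. Because such small particles may stay in the supernatant or aggregate when pelleted, we should also check their recovery and dispersion after washing.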